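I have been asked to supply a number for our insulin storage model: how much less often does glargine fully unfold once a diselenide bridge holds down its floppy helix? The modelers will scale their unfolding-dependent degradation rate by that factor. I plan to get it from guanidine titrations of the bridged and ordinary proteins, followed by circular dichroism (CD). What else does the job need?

I need a second estimate before they scale anything. For this bridge, a two-state CD fit predicts about fivefold slower core hydrogen exchange, yet the best-protected amide barely slows. Perhaps the fit exaggerates the gain, or perhaps partial openings conceal it from exchange.

I'll run CD and NMR exchange on both proteins at identical buffer, pH and temperature, minimizing dimers. Then I'll compare exp(ΔΔG/RT), using the CD stability gain, with that amide's rate ratio, k(parent)/k(variant). If they agree within error, I'll supply the CD factor. If exchange falls well short, I'll request model runs with each.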